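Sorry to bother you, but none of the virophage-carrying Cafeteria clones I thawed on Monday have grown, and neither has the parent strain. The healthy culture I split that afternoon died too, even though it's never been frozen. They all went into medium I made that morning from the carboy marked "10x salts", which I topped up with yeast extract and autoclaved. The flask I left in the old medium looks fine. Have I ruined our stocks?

Your frozen stocks are almost certainly fine. The culture that was never frozen died in the new medium while its sibling in the old medium lived, which points squarely at Monday's batch. If you only added yeast extract to the "10x salts", without diluting them, the cells went into ten times their usual salt and died of osmotic shock.

Here is what I would do:

1. Leave the remaining vials frozen, set Monday's medium aside, and protect the healthy flask, since it is your test culture.
2. Compare old and new medium on a refractometer or conductivity meter. Seawater medium is usually around 30 to 35 parts per thousand. If the new batch is off scale and reads about right after a tenfold dilution, you have your answer.
3. Remake it with 100 mL of 10x salts per litre of final medium, using purified water and your usual yeast extract. Check the recipe, because calcium, magnesium or bicarbonate are often added separately.
4. Split a little of the healthy culture into the new batch and into some known good medium. You should see swimming cells after an hour and clear growth within two or three days.
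5. Once that works, thaw one parent vial, then the clones. Thaw quickly, dilute out the cryoprotectant promptly, make sure they have food bacteria, and allow a week or so.

If you did dilute the salts and the salinity is right, check that the pH is near 8 and recheck the yeast extract, since too much causes a bacterial bloom that uses up the oxygen. Failing that, remake it from fresh salts in well rinsed glassware.

Keep Monday's flasks if any held the last vial of a clone. Spin the cells down gently and resuspend them in good medium, along with any residue in the cryovial. It is a long shot, but Cafeteria is quite salt tolerant. When the clones recover, confirm the virophage by PCR and freeze replacements.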